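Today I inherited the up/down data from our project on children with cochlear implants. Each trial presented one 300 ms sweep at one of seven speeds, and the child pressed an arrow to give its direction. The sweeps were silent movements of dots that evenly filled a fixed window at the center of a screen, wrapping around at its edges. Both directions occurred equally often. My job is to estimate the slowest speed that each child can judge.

Single up/down judgments would worry me with pitch glides, because listeners call high sounds "up" even when they fall. That calls for picking the odd sweep among sweeps covering one frequency range.

These sweeps are silent, though, and the dots fill the same window at every speed. Nothing is higher or lower overall from trial to trial, so the task can stand. I'll fit each child's accuracy against log speed as usual, with a 50% floor and an allowance for lapses, inspect the fit, and report the speed at 75% correct with its confidence interval.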